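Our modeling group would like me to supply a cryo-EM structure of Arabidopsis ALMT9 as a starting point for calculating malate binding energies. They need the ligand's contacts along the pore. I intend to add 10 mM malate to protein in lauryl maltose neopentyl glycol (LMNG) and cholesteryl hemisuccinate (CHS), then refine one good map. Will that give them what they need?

That recipe would hand them a lipid-plugged channel with CHS succinate in the entry and exit malate sites, even with malate visible elsewhere. I need a preparation that never sees CHS: 2% dodecyl maltoside for extraction, then 0.005% LMNG, with 10 mM malate at the end.

A single consensus map won't do either, since most particles will still contain a plug. Symmetry expansion and repeated sorting at fixed orientations, guided by pore and fenestration density, will separate the rest. I'll send the wide class with its three malates, describing it simply as unplugged.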